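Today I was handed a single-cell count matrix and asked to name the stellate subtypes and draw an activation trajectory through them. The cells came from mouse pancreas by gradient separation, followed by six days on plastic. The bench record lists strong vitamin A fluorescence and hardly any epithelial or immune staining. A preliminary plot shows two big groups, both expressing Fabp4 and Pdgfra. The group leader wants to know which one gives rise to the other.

Before ordering these groups, I need to establish that both are stellate. Surface mesothelium can come through this isolation without upsetting any of those bench results, and it shares Fabp4 and Pdgfra with the fibroblasts. It might account for a third or so of the cells, easily enough to form a big group. Support for that figure is slim, so I'll count it here. Trajectory software could connect two unrelated cell types and hand me a transition that never happens.

I'll start by plotting Msln, Upk1b and Gpm6a beside Dpt and Ly6a. Any cluster with Msln and Upk1b but no Dpt gets labeled mesothelial. Krt19 there wouldn't make it ductal, since mesothelium has that too. I'll drop those clusters and other non-fibroblasts, reselect variable genes and recluster. Only then will I name subtypes or fit a trajectory.

If one big group disappears, I'll explain why the question has changed. I'll also request GPM6A and SCA1 staining on a day-six culture, and suggest sorting retinoid-positive, F4/80-negative, SCA1-positive cells for any follow-up.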